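Anyone reading a skin scraping would assume that scanning the entire slide will reveal whatever scabies evidence it holds. But scraping dismembers mites, and hatched eggs leave only broken shells. An eye trained on intact specimens can cross every field and disregard them all.

A sugar chemist likewise expects a working galactosidase to reveal terminal galactose by cutting it off. Yet the bovine testis enzyme leaves a galactose-on-galactose cap in zebrafish eggs untouched. In either case, thoroughness cannot rescue a search for the wrong form.

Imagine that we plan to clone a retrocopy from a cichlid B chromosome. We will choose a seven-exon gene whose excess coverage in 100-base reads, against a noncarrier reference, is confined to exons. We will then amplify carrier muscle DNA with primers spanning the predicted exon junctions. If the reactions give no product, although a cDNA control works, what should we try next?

Our prediction rests on another narrow search, one that discards whatever looks too unlike its template. The aligner corresponds to the eye or the enzyme, and diverged introns to the fragments or the cap. If those introns exist but their reads cannot map, we have designed primers for imaginary junctions and could waste weeks optimising them.

Go back and establish the structure, because a complete duplicate can produce the very same exon-only excess. Sequence long reads from a carrier and a noncarrier. After genomic alignment, extra depth across the whole gene, with far more variants in introns, points to a complete copy. No extra depth leaves the question open, since ordinary settings can miss retrocopies. Realign the candidates separately with a splice-aware program, bringing back clipped and unmapped reads, and seek direct exon joins. Design the next primers from what those reads contain.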